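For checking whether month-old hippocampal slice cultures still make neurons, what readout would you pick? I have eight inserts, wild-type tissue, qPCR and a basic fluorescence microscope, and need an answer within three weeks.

I'd use an EdU pulse and chase, then count cells positive for both EdU and Prox1 in the dentate. That shows that granule cells were born at this culture age. Bulk qPCR can't, because Neurod1 can stay near fresh tissue levels in slices that have largely stopped making neurons, and Dcx can come from cells born weeks earlier.

Assuming the slices are already a month old, order the kit and antibodies now. Add 10 µM EdU to the medium of seven inserts for 48 hours, leaving the eighth as a background control. Wash well, fix two inserts immediately to check for proliferation, and chase the rest for ten days. That leaves about a week for delivery delays, staining and counting. If you can get freshly cut slices from pups, label them alongside from the day of plating, because a positive control makes a negative result much more convincing.

Fix in 4% paraformaldehyde for one to two hours and cut out the membrane with the slices attached. Permeabilize in 0.5% Triton for a few hours, run the click reaction, then incubate with Prox1 antibody for two days at 4°C, followed by secondary overnight and DAPI. Add Dcx if you have a spare channel. Avoid the green channel for EdU, since old slices autofluoresce there, and practice on a spare slice during the chase.

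Your main risk is mistaking a labeled glial nucleus above a granule cell for a double-positive cell. Both stains are nuclear, so use 40x and require matching outlines that come into focus together. If haze prevents this, cut 15 to 20 µm cryosections or borrow an hour on a confocal.

Expect low numbers, since production can fall steeply within the first week in culture, and scan the whole dentate. Convincing double-positive cells across several inserts mean yes. EdU-labeled cells without Prox1, with the older granule cells staining well, mean little or no surviving neuron production. If EdU can't arrive in time, BrdU works with acid denaturation. Dcx staining alone is quicker, but only shows that immature neurons are present.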